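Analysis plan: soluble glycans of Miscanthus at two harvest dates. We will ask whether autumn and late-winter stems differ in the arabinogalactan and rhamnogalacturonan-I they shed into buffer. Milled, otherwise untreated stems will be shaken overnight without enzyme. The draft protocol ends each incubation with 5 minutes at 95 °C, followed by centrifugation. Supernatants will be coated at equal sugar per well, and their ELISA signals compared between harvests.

The final heating step needs revising. In enzyme-free slurries of raw corn stover and switchgrass, it substantially lowers both soluble signals, probably by precipitating proteins that carry the glycans. Miscanthus could respond similarly, and uniformly heated tubes would conceal that.

We will first split duplicate incubations from each harvest, heating half as drafted and chilling half. After clarification, we will compare the liquids at equal sugar with one antibody against each glycan. Since there is no added enzyme to stop, the harvest comparison itself will use unheated liquid, clarified cold and frozen.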